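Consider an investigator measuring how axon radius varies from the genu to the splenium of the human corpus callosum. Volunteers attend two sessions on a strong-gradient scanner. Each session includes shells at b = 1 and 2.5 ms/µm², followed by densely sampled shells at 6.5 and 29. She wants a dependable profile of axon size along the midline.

Such data arise when strong gradients suppress mobile extracellular water, leaving signal from water confined within cells. Axons contribute, but so can glia. Because the same cells are present at both visits, a repeatable radius may still be biased.

The shells offer an internal test. Their spherical mean (SM) and spherical variance (SV) each yield a radius, and these must coincide if a single axonal compartment explains the signal. The test needs coherent fibers, since crossings collapse SV, and pulses with δ ≫ r²/D₀.

First, fit each high shell with spherical harmonics through order six, using a Rician likelihood. Divide the order-zero and order-two coefficient norms by the unweighted signal to obtain SM and SV.

Second, average these within segments to an SNR of about 100 or more. Simulate the remaining noise, which can inflate weak SV and imitate disagreement.

Third, estimate the intra-axonal parallel diffusivity D∥ by fitting the standard model to the lower shells.

Fourth, define y = √b·SM or y = b^(3/2)·SV/(2bD∥ − 3), and calculate for each

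r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), with κ = 7γ²G²δ/(48D₀).

Subscript 1 denotes the weaker high shell, γ the gyromagnetic ratio, G the gradient amplitude and δ the pulse duration. Take D₀ ≈ 2.5 µm²/ms.

Fifth, test the paired radius differences in each segment. Compare each person's profiles by Lin's concordance and its accuracy coefficient, which is concordance divided by Pearson correlation. Look for no systematic offset and agreement approaching that between visits.

Finally, vary D₀ and especially D∥, for which 2.0–2.6 µm²/ms is plausible, and check whether the gap follows fiber dispersion.

A surviving gap suggests unmodeled signal, and both profiles should be presented as effective MR radii. SV is no safe substitute: it cancels somas, but realistic glial processes raise both estimates, ordinarily SM more. Their role in living tissue remains unproven because their relaxation and exchange rates are uncertain. Even matching profiles do not establish that only axons contribute.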